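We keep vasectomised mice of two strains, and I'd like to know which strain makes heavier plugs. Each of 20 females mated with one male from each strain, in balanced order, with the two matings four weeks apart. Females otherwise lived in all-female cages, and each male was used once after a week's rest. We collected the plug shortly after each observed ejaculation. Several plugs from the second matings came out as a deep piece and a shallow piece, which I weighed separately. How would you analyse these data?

Add the deep and shallow weights from each collection, and assign the total to the male that mated that day. Whole plugs can be assigned in the same way.

Attribution fails when a second male mates while material from the first is still in the tract. The piece at the cervix can then contain both males' material, however cleanly it separates, and individual masses have to be treated as missing. Your matings were four weeks apart, and you collected the first plug. Any remnant would have cleared within days, so each collection has a single source.

I would proceed as follows.

1. Make one row per mating, giving the female, the male, his strain, the mating round and the total plug mass. Keep the original piece weights in separate columns.
2. Check your collection notes for lost fragments or plugs that dried before weighing. Apply the same quality rule to both strains, and report any exclusions. A fully recovered plug stays in the dataset whether or not it broke.
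3. Plot the two totals for each female, joined by a line, and check unusual values against the original records.
4. Fit a linear mixed model for plug mass, with strain and mating round as fixed effects and female as a random effect. Your balanced order lets you separate a strain difference from a general change between rounds.
5. Inspect the residuals, and use log mass if the spread increases with the mean.
6. Report each strain's mean, the estimated difference with its 95% confidence interval, and the number of plugs analysed. State that the males were vasectomised.

You already have a single-mating measurement from every rested male, so the comparison needs no labelled diet, repeat matings or seminal vesicle weights.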